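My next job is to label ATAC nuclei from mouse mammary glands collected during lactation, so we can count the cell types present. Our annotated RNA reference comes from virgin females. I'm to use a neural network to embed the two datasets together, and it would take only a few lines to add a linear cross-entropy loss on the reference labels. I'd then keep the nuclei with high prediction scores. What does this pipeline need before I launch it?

Lactating glands probably contain types my reference lacks. In about half of methods, that loss makes such cells more confidently mislabeled, so my score filter could wave them through. Shared types usually gain nothing clear either, unless I use scDML.

I'd add it only if it beat zero weight on held-out annotated ATAC nuclei by more than seeds vary, after checking for that overconfidence. For now, I'll integrate without labels, classify by 30 nearest RNA neighbors, and inspect likely lactation-specific clusters by hand, since they can still be misnamed.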